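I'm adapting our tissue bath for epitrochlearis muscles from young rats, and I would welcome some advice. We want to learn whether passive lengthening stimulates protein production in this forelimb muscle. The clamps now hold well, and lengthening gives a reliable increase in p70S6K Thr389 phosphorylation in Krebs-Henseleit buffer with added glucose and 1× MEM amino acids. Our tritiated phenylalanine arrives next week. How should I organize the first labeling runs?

Your counts will come from ribosomes building labeled phenylalanine into protein, whereas your bands record an upstream signal. A bath can support that signal without supporting faster translation. In mouse EDL, supplemented Krebs buffer can conceal the synthesis response to stretch, while high-glucose DMEM allows it to appear. That knowledge comes from one laboratory and needs testing in your rat muscle.

Begin with a pilot in DMEM containing 25 mM glucose, using lengthened and resting muscles. Include the same pair of conditions in your buffer if you hope to keep it. For the final half hour, supply 2.7 mM total phenylalanine with 10 µCi/mL tracer, and save some medium. Divide cpm per mg of washed, acid-precipitated protein by medium cpm per nmol phenylalanine, then by 0.5 hours.

Accept a medium only when lengthening increases that rate, and repeat your blots in it. Use the pilot's effect and scatter to set animal numbers. Should the bands strengthen while counts stay level, investigate the bath before calling this muscle unresponsive.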